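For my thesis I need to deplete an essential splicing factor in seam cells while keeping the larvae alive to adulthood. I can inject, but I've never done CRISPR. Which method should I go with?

I'd use auxin-inducible degradation. It lets you start depletion after embryogenesis and adjust the dose, which matters because severe seam damage can itself kill larvae. If you can inject, you already have the hardest CRISPR skill.

First check the CGC for a tagged allele and a seam-specific TIR1 strain. Otherwise, add a degron and GFP to a terminus shared by all isoforms. Inject about 20 adults with Cas9 protein at 250 ng/µl, preassembled with crRNA and tracrRNA, plus 25 ng/µl PCR donor with 35 bp homology arms and a rol-6 marker. Screen F1s from the plates richest in rollers, sequence the insertion, and check that homozygotes are healthy. Allow about two months, including crosses.

Choose TIR1(F79G) if possible, since it causes less degradation without ligand, and start with 1 µM 5-Ph-IAA. Standard TIR1 usually takes 1 mM auxin. Treat from L1, lowering the dose or starting later if larvae die, and include no-ligand and TIR1-only controls. Confirm that GFP disappears from the seam but remains in hyp7, as seam-derived nuclei can carry TIR1 in with them.

If tagging harms the protein, use seam-specific rde-1 rescue in an rde-1 mutant, with feeding RNAi diluted as needed. A seam-driven hairpin (srf-3 first intron with minimal pes-10) is the quickest pilot and needs no CRISPR, but it offers little timing control. Its silencing may stay local enough to keep larvae alive even with systemic RNAi intact. Some hairpins do spread, so check the driver with a GFP hairpin against seam and hyp7 reporters, and retest in a sid-1 mutant if hyp7 dims.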